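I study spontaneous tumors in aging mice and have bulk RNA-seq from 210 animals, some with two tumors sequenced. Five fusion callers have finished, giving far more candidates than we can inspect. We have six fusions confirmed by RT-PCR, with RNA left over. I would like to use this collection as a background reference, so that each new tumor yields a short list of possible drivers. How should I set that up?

Fusion callers differ enormously in how many false calls they make. In a reference that counts every report, the noisiest one can make a true driver appear commonplace and get it discarded. Establish agreement first and measure frequency afterward.

1. Standardize gene symbols and match pairs regardless of order. Preserve each caller's identity, orientation, breakpoints and read counts, for archived and new tumors alike.

2. Require k callers to agree within a sample. With five, compare two and three against your confirmed fusions. Avoid requiring all five, because every caller misses real events.

3. For each pair, divide the number of mice with at least k callers agreeing in one tumor by 210. Count each mouse once, and never add votes across its tumors. Work out a separate frequency for each caller as well.

4. Remove pairs whose agreed frequency exceeds 10%, raising that limit if a driver could approach it in your strain. When only one caller finds a pair frequently, discount that vote and review the remaining support. Look at which callers lie behind every high frequency, since noisy ones can share mistakes.

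5. Discard probable read-throughs joining same-strand genes less than 200 kb apart. Require four supporting reads from at least one caller.

6. Let known pathogenic pairs bypass these filters when two callers agree. Put their single-caller detections on a review list, even with only one read.

Test the pipeline on your six positives and on dilutions of their RNA, leaving the tested mouse out of the reference. Repeat without step 6 and note where each fusion is lost, because an unlisted driver would face the same fate. This matters because the frequency rules rest on reasoning more than on direct validation.

Review intergenic breaks and internal tandem duplications separately if too few of your callers can detect them for a vote to work.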